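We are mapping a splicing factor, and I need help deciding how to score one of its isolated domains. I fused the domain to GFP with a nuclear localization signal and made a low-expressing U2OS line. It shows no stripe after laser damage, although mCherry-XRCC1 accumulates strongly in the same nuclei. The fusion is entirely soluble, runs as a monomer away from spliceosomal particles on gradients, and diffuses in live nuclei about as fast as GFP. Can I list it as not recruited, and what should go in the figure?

Yes, provided the routine measurements bear out what you see. A flat trace can mislead when a scarce tagged protein is mostly engaged in splicing, leaving few molecules able to reach the damage. Higher expression or brief inhibition of transcription or splicing can then uncover a response. Your domain, however, is monomeric and freely diffusing. It is already available, so you do not need those extra conditions to score it.

1. Confirm by immunoblot that the fusion is intact, if your gradient blots have not already shown this. Cleaved GFP would tell you nothing about the domain.

2. Collect a few baseline frames, irradiate, and start imaging at once. Sample every second or two initially and continue for several minutes, so that a brief response cannot slip between frames.

3. Include nuclei on the basis of a clear XRCC1 stripe and a GFP signal comfortably above background. Draw the track region in the red channel and transfer it to the green channel.

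4. Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. The nuclear term corrects for overall fading. A rise above one indicates recruitment, while a fall indicates exclusion or local bleaching by the damage laser.

5. Run the same analysis on undamaged regions to establish the noise, and on irradiated cells expressing nuclear GFP alone to show how an inert protein behaves.

6. Repeat on independent days. In the figure, show images before and after damage, together with curves and uncertainty intervals for the domain, GFP and XRCC1.

If the domain follows the GFP control within the noise, write that it is not sufficient for detectable recruitment under these conditions. Keep the statement specific to this construct and time window. The domain could still contribute within the full-length protein, which has other binding surfaces and partners and needs its own measurement.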